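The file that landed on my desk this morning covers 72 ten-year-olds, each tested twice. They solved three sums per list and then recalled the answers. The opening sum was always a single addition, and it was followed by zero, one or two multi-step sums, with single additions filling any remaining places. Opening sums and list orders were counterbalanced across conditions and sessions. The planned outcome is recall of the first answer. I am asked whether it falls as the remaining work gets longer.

Could the answers being compared differ in memorability before the wait even begins? That happens when some come from multi-step sums, whose answers children retain less well. In a fixed mix of lengths, those weaker answers tend to get the shorter waits, concealing forgetting.

Here, though, every answer I'm analyzing comes from a single addition in first position. The share of long-sum answers is zero in every condition, and nothing precedes them. The straightforward comparison is sound, and there is no own-length term to estimate.

I'll count recall as correct when it matches the child's original response, so that arithmetic slips don't become memory failures. I'll plot accuracy for zero, one and two later long sums, then fit logit(probability correct) = child intercept + session + d × later long sums. After checking that both sessions tell a similar story, I'll report d and its confidence interval.

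A negative slope will mean that extra processing costs the children their first answer more often. I won't call that pure decay, because the extra steps also introduce interference.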